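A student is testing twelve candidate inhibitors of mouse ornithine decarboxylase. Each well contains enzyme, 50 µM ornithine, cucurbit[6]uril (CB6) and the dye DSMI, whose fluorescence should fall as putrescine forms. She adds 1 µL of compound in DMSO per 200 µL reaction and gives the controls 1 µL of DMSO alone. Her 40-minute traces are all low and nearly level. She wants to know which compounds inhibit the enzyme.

**1. Every well contains 0.5% DMSO. Why does that matter?**

That is 70 mM of a solvent that competes with DSMI for CB6. The fraction of signal remaining is roughly 1/(1 + DMSO%/0.056), here a tenth. Putrescine has little dye left to displace, so active and inhibited reactions look alike. Matched controls lose their response too, and no compound can yet be judged.

**2. How should she repeat the experiment?**

She should keep DMSO at or below about 0.005% at detection. Water-soluble compounds can come from aqueous stocks. For the rest, she should run reactions without reporter, dilute timed aliquots at least 100-fold (0.5/0.005) into CB6/DSMI and read promptly. This leaves at most 0.5 µM putrescine, so she must confirm detection using standards with matched ornithine and solvent.

**3. When does a steady trace mean inhibition?**

It must stay bright while the uninhibited control falls, and the compound must leave the reporter unaffected without enzyme. The solvent limit rests on little evidence, so she should also titrate DMSO, confirming that her final level preserves brightness and the response to putrescine.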